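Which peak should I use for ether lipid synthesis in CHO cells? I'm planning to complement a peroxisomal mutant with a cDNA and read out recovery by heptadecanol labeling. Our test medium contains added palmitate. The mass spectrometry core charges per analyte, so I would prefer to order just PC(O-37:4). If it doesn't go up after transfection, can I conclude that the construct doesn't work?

No. Pay for PE(O-39:7) as well, since you are both adding fatty acid and testing a rescue.

The reason comes from HeLa cells. There, palmitate makes wild-type labeled ether PC fall steeply while ether PE barely declines. With HSD17B4 knocked out, it gives nearly complete PE recovery and no PC change. Even without palmitate, putting ABCD3 back into ABCD3/ACOX1 knockouts restores PE more than PC. Your CHO cells may behave differently, but PC alone is no basis for declaring a failed construct or an inhibited pathway.

Run wild type, mutant and complemented mutant with and without palmitate. Normalize each analyte to protein and a standard from its own class, then subtract what you find in vehicle controls without heptadecanol. Look for a rise over the uncomplemented mutant, and compare with wild type in both media. To see whether marker choice matters in CHO, check whether the two wild-type fold changes with palmitate differ by more than your replicates vary.

Either way, show each class separately, and credit the construct with an ether PE rescue if only PE rebounds.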